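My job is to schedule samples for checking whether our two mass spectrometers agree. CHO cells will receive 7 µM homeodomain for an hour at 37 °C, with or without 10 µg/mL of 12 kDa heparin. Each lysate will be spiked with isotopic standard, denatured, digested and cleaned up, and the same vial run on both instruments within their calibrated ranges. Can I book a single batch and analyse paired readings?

There's a many-site binder here, outnumbered by its target, and that arrangement can build particles that cells take up avidly. At about eight proteins per chain, heparin might raise uptake severalfold, probably by endocytosis of aggregates. That would mislead me if I were interpreting the difference between treated and untreated cells.

But my comparison is between two readings of one vial. Whatever the cells take up is fixed before either instrument sees it, and the aggregates won't survive the preparation. A boost would just move that sample along the concentration range for both machines.

I'll book the single batch and leave the heparin dose alone. I'll randomise injection order, calculate the ratio between instruments for each vial, and plot it against the pair's mean to assess agreement.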